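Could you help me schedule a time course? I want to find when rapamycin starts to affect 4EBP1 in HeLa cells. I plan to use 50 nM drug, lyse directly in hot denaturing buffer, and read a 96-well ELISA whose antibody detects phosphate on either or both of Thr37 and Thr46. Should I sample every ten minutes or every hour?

Phosphatase activity during harvest is the usual worry, but your hot lysis deals with that. My concern is that one reading covers two things which needn't move together, and a sharp change in one fades when combined with the other. Perception researchers meet this when a wrong-sided rubber hand feels less like one's own but still seems to be touched: averaging the two ratings blurs the effect.

In your wells, doubly phosphorylated 4EBP1 may fall while the singly phosphorylated form rises. You would place the onset too late, or call the cells resistant, however often you sampled.

Since a flat ELISA needn't mean no response, pilot 0, 10, 30 and 120 minutes with the forms resolved. Digest 100–200 µg per sample, keeping both sites on one peptide, and spike each equally with heavy standards for both forms. Capture with that same antibody and quantify each against its standard by mass spectrometry, correcting for total 4EBP1. Then concentrate your sampling where the double form starts falling.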